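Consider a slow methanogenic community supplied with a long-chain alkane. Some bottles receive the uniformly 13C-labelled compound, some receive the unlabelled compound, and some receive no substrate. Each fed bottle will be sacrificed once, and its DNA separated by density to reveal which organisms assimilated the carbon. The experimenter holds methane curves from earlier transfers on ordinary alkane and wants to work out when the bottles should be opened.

Start with what a gradient records. DNA becomes heavy as cells grow on labelled carbon, so the amount of heavy DNA depends on how much substrate has been consumed. Density also depends on base composition, which is why we need an unlabelled community at the same stage for comparison.

Next, express that stage as conversion:

X = (bottle methane − substrate-free methane) / (Y × alkane supplied).

All amounts are in moles. For an alkane with n carbons, electron balance gives Y = (3n + 1)/4, or 12.25 for hexadecane.

Equal age implies equal X only if both treatments follow one curve. A kinetic isotope effect of a few percent seems to promise this, but it does not establish how cells grow on almost pure 13C. Neither do unlabelled records, however reproducible. Labelled hexadecane cultures can take roughly half as long again, so a common date can catch them with little heavy DNA while the controls are nearly finished.

It follows that we should fix X and let the date vary. Choose a target short of the plateau, read its usual time T from the records, allow up to 2T, and harvest each treatment when its methane reaches the target.

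Without monitoring, the dates must instead span each treatment's plausible arrival time. That range is narrow for controls, so three bottles go at 0.9T, T and 1.15T. For labelled bottles it stretches from no delay to a long delay, giving 1.05T, 1.4T and 1.7T. The price is same-day replication.

Finally, measure X before extraction, pair the nearest values, and look for taxa enriched in heavy fractions over their matched control. Give plateau bottles less weight, since cross-feeding disperses label.

The multipliers are planning judgements. Evidence for the delay is limited, its mechanism is unknown, and it need not apply to other substrates. Record both curves when you can, and use one date if they coincide.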